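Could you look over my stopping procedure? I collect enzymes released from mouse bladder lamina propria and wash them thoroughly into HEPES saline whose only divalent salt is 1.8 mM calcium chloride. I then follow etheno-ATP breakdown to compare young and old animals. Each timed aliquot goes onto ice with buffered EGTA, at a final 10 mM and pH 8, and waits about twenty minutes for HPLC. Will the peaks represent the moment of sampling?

Go ahead with the cold EGTA stop, mixing each aliquot immediately. EGTA can fail with these enzymes when magnesium remains, because ATP hydrolysis can then accelerate while ADP hydrolysis stops, leaving extra ADP. Your saline contains no magnesium, so chelating its calcium leaves neither supporting ion and should essentially halt the reaction. Calculate each species as a percentage of total etheno-purines and compare the ages as planned. Reports on ion dependence vary, so confirm stability once by injecting half an aliquot immediately and half after the wait.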